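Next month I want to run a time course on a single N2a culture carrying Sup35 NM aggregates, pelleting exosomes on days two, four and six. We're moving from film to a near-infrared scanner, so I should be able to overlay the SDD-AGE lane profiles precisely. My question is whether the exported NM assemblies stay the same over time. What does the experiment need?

Even perfect overlays won't settle this, because NM exosomes that match by SDD-AGE can differ markedly in small oligomers once cross-linked. I'll give NM-matched samples 0.005% glutaraldehyde for 15 minutes at 37°C before any detergent, then quench with Tris and blot after SDS-PAGE. I need soluble-only exosomes alongside, since they smear where their lysate doesn't.

A trend might reflect uneven cross-linking or packing. I'll believe it only if it remains after I equalize total protein with NM-free vesicles, try lower and higher doses, and sonicate aliquots before cross-linking.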